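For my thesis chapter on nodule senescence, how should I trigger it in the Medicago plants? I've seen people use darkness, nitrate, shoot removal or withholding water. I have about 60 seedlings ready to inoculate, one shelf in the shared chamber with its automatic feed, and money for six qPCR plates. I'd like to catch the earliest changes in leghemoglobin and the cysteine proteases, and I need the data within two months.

I'd use shoot removal. It cuts off the nodules' carbon supply at a precise moment, gives a fast, fairly synchronous response, and needs no changes to the shared lights or feed. First check the automatic feed, which should ideally be nitrogen-free. Even 0.5 mM nitrate can lower leghemoglobin transcripts in Lotus, and might leave you a smaller drop to detect in Medicago too. If it contains nitrogen, take your trays off the line and water by hand with nitrogen-free solution.

Inoculate now and grow for four weeks, then cut the shoots below the cotyledons. Harvest at time zero, then take both cut and intact plants at 4, 24 and 48 hours, so daily rhythms aren't mistaken for senescence. Four replicates of two pooled plants per group uses 56 plants and gives 28 samples. Pick nodules of similar size from the upper root straight into liquid nitrogen, and photograph a few sliced ones each time. Expect transcripts to change before any greening.

Measure one leghemoglobin, the cysteine protease genes MtCP6 and MtVPE, and two reference genes. All 28 samples fit in triplicate on one 96-well plate per gene, with room for negative controls. That leaves one plate for checking primer efficiencies and reference stability beforehand, which matters because housekeeping transcripts can fall in starving nodules. Order the primers while the plants grow, and you should finish in six to seven weeks.

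Darkness is the best alternative if you want to avoid wounding or test recovery. Use a ventilated, lightproof box and extend sampling to 72 hours. Nitrate is better if your chapter concerns nitrogen regulation, using 10 mM KNO3 against a nitrate-free KCl control, but it needs separate watering and drainage. I'd skip drought, because pots dry unevenly and blur the early events.

In the chapter, call this induced senescence, since it differs from natural ageing. Keep the four spare plants growing for photographs of older nodules, and save leftover RNA for later markers.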